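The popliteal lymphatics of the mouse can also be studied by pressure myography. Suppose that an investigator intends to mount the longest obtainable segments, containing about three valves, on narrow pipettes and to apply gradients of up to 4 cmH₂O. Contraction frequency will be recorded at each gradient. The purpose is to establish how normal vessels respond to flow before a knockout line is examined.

An unchanged frequency would not establish that these vessels ignore flow. In rat mesentery, segments with three or four valves rarely slow at such gradients, whereas most two-valve segments do. Whether this carries over to mice needs checking, and narrow pipettes may themselves hide the inhibition.

Begin with a few unsupplemented two-valve segments alongside the long ones, and try wider matched tips if neither responds. Test the endothelium of unresponsive vessels with acetylcholine. Move on to the knockout only with a preparation in which normal vessels respond reproducibly.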